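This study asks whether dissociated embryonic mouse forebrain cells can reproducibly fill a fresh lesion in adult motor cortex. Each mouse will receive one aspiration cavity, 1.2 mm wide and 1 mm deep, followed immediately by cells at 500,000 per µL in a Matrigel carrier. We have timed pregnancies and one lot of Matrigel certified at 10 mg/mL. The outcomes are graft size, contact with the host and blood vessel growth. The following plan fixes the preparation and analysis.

We will set the starting carrier at 1 part Matrigel to 4 parts medium, giving 2 mg/mL protein. The customary minimum for a firm gel is 3-4 mg/mL, but a dense suspension in a small cavity sets adequately below it. Enriching to 1:2 or 1:3 risks erratic graft sizes and gaps against the host, which would compromise two of our outcomes. Diluting to 1:5 tends to sacrifice size, though it may favor vessels.

Support for this choice is limited and varies among laboratories, so a pilot will assign mice to 1:3, 1:4 or 1:5 under the following procedure.

1. We will log the lot and its protein concentration, then resuspend the cells in cold carrier. VEGF at 20 ng/mL and methylprednisolone will be held constant across groups. Both belong to the recipe, although their separate contributions are unknown.
2. We will rinse each cavity until bleeding ends, allowing 5-20 minutes.
3. We will deliver π × radius² × depth, which here is π × 0.6² × 1, or 1.13 µL. About 0.5 µL more will be ready to replace fluid absorbed by the tissue.
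4. We will wait 10-30 minutes for gelling before applying the coverslip. A fill that remains liquid at ten minutes will be given longer.
5. At two weeks, we will measure graft area and its variation between mice, and score border gaps and evenness of cell distribution.
6. We will analyze vessel density separately, relative to the opposite hemisphere, because the fullest graft may not have the most vessels. A nonsignificant difference in a few mice will not be read as normal vascularization.

The main cohort will use 1:4 unless the pilot favors another ratio. If grafts set but stand apart from the cavity wall, our first adjustment will be further dilution.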